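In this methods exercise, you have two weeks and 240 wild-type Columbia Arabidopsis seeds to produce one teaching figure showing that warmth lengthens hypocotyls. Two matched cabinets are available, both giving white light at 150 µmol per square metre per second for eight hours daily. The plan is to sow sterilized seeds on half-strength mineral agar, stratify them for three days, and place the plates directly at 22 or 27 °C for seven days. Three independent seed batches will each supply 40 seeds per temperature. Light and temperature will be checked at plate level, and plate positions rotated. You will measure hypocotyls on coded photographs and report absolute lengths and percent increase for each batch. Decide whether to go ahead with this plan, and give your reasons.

What ends up on the figure is a length traced from a photograph, averaged by batch and compared between cabinets. So let's see whether that difference could appear without warmth promoting elongation, or vanish even though it does.

Warm seeds might germinate sooner and simply have longer to grow, since the plates go straight to their final temperatures. But three days of stratification should bring germination close together, and a lead of several hours in a week is small beside the response I would expect. Heat can also inhibit germination, though as far as I know Columbia, that mainly matters at around 30 °C and above, and stratified seed should cope with 27.

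Could the light hide the response? Bright light shortens hypocotyls, and 150 µmol is enough to keep the controls fairly compact. However, these seedlings get sixteen hours of darkness daily, and I know short days to be permissive for warm elongation in this accession. Eight hours of light also keeps them well short of their dark-grown length, so there is room to increase. A 22 °C baseline gives a little less contrast than 20 would, but the difference should still be on the scale of millimetres and easy to measure.

The cabinets might differ in something besides temperature, and the three batches do share one cabinet per treatment. Still, they are matched, light and temperature are checked where the seedlings sit, and positions are rotated. I can't see a remaining difference likely to imitate such a large, familiar response. Coding the photographs deals with measurer bias, and showing absolute lengths stops a short control from making the percentage misleading.

As for resources, three batches of 40 at two temperatures use exactly 240 seeds, and a few germination failures will hardly affect the means. Three days of cold and seven of growth leave four for measuring and drawing. I'm quite sure all three batches will be visibly longer at 27 °C, so I would go ahead with the plan unchanged.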